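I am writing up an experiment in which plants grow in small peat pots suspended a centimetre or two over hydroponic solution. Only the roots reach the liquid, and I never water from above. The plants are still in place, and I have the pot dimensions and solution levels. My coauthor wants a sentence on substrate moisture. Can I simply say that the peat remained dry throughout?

That sentence could describe nearly saturated pots as dry. Even three roots clinging together can wick enough solution to keep peat above 70% water by volume. Pots may dry initially, then become soaked wherever a bundle forms.

Without lifting plants, classify their connections as absent, separate roots or wet bundles. Oven-dry samples of each, from new and established transplants, and calculate percent water as 100 × grams lost / pot volume in cm³. Report each class's frequency and moisture. The evidence is limited, so check whether parting a few bundles dries those pots.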